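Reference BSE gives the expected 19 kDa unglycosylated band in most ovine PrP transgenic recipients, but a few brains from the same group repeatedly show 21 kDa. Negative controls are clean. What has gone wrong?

Possibly nothing. Those samples probably do contain 21 kDa PrPres, since the result repeats, but the recipient also shapes band size. BSE can give 21 kDa in a minority of mice in some ovine ARQ lines, such as tgShpIX, so a few such brains neither exclude BSE nor establish contamination.

- The line itself may be responsible, perhaps through high PrP expression or genetic background, though the cause is uncertain. Check BSE records for your exact line, as another with identical PrP may give only 19 kDa.
- A mix-up or contamination could have occurred at inoculation, necropsy or homogenisation. Clean negatives don't exclude a sporadic event. Check animal identities, genotypes and shared instruments, then prepare fresh tissue with disposable tools.
- Incomplete digestion is less likely, but can recur in the same homogenate. A proteinase K titration should bring such a band down to 19 kDa.

The quickest check is to run the fresh preparations beside 19 kDa cage mates, BSE and scrapie, probing with Sha31 and either 12B2 or P4. Strong N-terminal antibody binding that survives harder digestion supports a true 21 kDa type. Compare incubation periods and the fixed hemispheres too, as distinct pathology would place the difference in the living mouse.

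If it holds, keep those brains in your reference data and report counts of 19 kDa, 21 kDa and mixed patterns. Recurrence from an independent BSE stock would favour a host effect. If the inoculum's identity remains in doubt, compare it in ARQ, VRQ and bovine PrP mice. Expect BSE to transmit least efficiently in VRQ mice and give mostly diglycosylated 19 kDa PrPres in bovine PrP mice, although this cannot exclude a mixture. Passage both types separately if you need to know whether the difference persists.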